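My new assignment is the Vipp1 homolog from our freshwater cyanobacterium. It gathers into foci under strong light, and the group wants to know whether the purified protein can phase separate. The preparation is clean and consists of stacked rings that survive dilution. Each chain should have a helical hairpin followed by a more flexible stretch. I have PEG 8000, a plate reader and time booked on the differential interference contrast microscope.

The rings are what I have to deal with first. They may hold that flexible stretch folded and unavailable, whereas chaperones could release subunits in cells. Simply adding PEG might give me piles of rings and hide a real ability to condense.

I'll follow a urea series by light scattering and circular dichroism, looking for the minimum that breaks up the rings with the core intact. A modest drop in helicity is expected. The 3 M starting value rests on a single protein, so my own series decides.

Supposing it holds, I'll prepare 64 µM protein in 4 M urea, then add one volume of 2 M urea, 200 mM NaCl and 20% PEG, with everything in 20 mM HEPES, pH 7.6. That leaves 3 M urea to discourage reassembly. Alongside it go protein in buffer, in urea only, and in PEG with salt only. I'll image after fifteen minutes, since turbidity cannot identify droplets.

An interface mutant that fails to assemble and condenses without urea would support disassembly over denaturation. Even then, the cellular foci need their own evidence.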